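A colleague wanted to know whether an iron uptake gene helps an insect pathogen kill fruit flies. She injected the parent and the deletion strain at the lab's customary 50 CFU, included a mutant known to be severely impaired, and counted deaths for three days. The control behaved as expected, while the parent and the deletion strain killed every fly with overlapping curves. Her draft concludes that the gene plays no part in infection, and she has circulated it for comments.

The conclusion goes beyond the data, because the only dose tested was fully lethal. Fifty cells of such a pathogen can saturate the assay, probably because a somewhat weakened strain still outruns the fly's defenses. The control establishes that severe defects are visible, but leaves mild ones untested. More repeats at 50 CFU would share that weakness. I recommend the following work.

1. Titrate the parent downward in roughly threefold steps until some flies survive, aiming for 90–95% mortality. This is the essential change, since a single step can alter the verdict on a gene.
2. Inject all strains at that dose and at one about threefold higher, with over 50 flies per group in each experiment. The pair may fall near 10 and 30 CFU, but those values have limited support, so trust the titration.
3. Check the sampling noise. For a mean of m cells, the coefficient of variation is 1/√m and the uninfected fraction is exp(−m). At 10 CFU, variation is a tolerable 32% and fewer than 0.01% of flies get nothing. At 3 CFU, 5% get nothing, which could account for the survivors.
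4. Plate each inoculum. Near the threshold, a slightly underdosed strain can appear attenuated.
5. Extend observation to about four days, or longer if deaths continue, because low doses kill later.
6. Compare each mutant with the concurrent parent by log-rank test at each dose, and report time to death and final survival.
7. Repeat with independent cultures and, ideally, restore the gene to see whether any defect disappears.

Attenuation at both doses would suggest a larger contribution, and attenuation only at the lower dose a smaller one. A match at both would be a much stronger negative result, though it would not address infection by feeding. Meanwhile, the draft should say that no difference was detected at the dose tested.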